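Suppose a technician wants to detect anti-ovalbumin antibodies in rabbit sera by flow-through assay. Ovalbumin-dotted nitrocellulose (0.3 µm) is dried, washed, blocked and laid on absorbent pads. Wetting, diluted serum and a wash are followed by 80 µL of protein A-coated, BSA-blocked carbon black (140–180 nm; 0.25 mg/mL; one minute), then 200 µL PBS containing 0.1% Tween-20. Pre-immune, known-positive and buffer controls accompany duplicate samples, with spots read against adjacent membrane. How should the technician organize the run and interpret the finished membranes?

Flow-through assays commonly use colloidal gold tens of nanometres across, and rely on a label that stays dispersed, passes through the membrane and sticks only where antibody is captured. Carbon black is larger and naturally hydrophobic, so the question is whether it would lodge in 0.3 µm pores and darken the whole surface.

At 140–180 nm, the particles are about half the nominal pore size. Some trapping is possible, but nitrocellulose is an interconnected network with many openings wider than its rating. Protein A and BSA cover the adhesive carbon surface, the membrane is blocked, and the Tween wash removes loosely held material. Each test receives only 20 µg of carbon. Masking would require substantial retention, most plausibly from an aggregated conjugate, and nothing here suggests one. Faint greying is more likely and is accommodated by reading against adjacent membrane. Protein A also binds rabbit IgG well, while the preceding wash removes free IgG that would compete for it.

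The assay should therefore work as described. The technician should run controls and duplicates together at the same serum dilution, keep the membranes firmly against the pads, and let each addition drain before the next, keeping the one-minute conjugate step and reading time consistent. A valid run shows a distinct dark spot with known-positive serum and little or none with pre-immune serum or buffer. Samples with both spots clearly above the pre-immune contrast are positive for anti-ovalbumin antibody, mainly IgG, with intensity being semiquantitative. Discordant duplicates or a membrane that fails to drain warrant repeating.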